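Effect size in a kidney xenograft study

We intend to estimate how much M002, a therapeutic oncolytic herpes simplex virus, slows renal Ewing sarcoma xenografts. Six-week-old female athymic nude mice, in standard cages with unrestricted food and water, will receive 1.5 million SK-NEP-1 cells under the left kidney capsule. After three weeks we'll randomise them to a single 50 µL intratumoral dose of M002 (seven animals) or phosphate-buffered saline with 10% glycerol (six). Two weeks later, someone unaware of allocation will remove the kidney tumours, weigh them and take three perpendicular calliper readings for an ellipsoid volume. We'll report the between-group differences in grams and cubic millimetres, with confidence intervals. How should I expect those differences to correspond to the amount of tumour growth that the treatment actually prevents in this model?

Let's ask what our instruments respond to. The balance and callipers register everything in the excised mass: tumour cells, stroma, fluid, dead tissue and any attached kidney. If M002 prevented no growth, we would expect similar masses in both groups, since both had the same implantation and injection.

Could the virus shrink the mice, and hence their kidneys, enough to mimic a benefit? A mouse kidney weighs roughly 0.15 to 0.2 g, so even a 15% reduction gives us only about 0.03 g, or 30 cubic millimetres. After five weeks, these tumours are likely to be on the rough scale of a gram or more, with a worthwhile effect measured in hundreds of milligrams. Body size contributes little, and the kidney tissue common to both groups largely cancels when we subtract.

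Could something hide a benefit? Virus-killed tissue and inflammatory fluid still have weight, so we might somewhat understate the loss of viable cells. But to erase a substantial effect, they would have to replace the bulk that a fast-growing control tumour adds over two weeks. That is unlikely so long after one dose, and the 50 µL injection will have been absorbed.

We should therefore expect both differences to be fair estimates of the tumour bulk prevented over those two weeks, since randomisation balances starting size on average. Weight will be the more accurate, because the tumours are imperfect ellipsoids, and the two should agree at roughly 1,000 cubic millimetres per gram.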